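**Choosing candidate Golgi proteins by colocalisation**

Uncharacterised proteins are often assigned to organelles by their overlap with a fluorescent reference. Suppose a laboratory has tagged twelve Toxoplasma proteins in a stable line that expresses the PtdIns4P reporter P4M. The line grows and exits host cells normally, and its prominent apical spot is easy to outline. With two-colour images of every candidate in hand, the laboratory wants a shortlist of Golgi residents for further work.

A shortlist is only as reliable as its reference. Strongly expressed P4M often generates an apical cluster of vesicles containing dense granule cargo, and after a week of expression most vacuoles may be affected. Ranking by overlap could therefore select stalled cargo and reject real Golgi proteins. Growth and egress give no warning.

**Validate the reference.** The decisive test is whether cargo looks the same with and without the reporter. Stain GRA3 in the reporter line, its probe-free parent and a non-binding P4M K568A line. From the GRA3 images alone, classify granules as dispersed, clustered or absent, covering at least 50 vacuoles per line in each of three replicates. Excess clustering with functional P4M shows induction. Diffuse mutant fluorescence shows only that localisation requires binding.

**Replace a disturbing reporter.** Use a single weak binder such as GOLPH3. Divide cells into classes by total fluorescence and accept those with parental granule staining, since even weak binders can disturb cargo in excess. For stable lines, attach an auxin degron and select clones with the probe suppressed. Clusters can form within about five hours of auxin withdrawal, so cargo still needs checking.

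**Reassess the candidates.** Compare each with GRA3 and the trans-Golgi marker TgSORTLR in undisturbed cells. Analyse dividing parasites separately, because P4M moves onto the Golgi early in division while the cluster persists. Shortlist proteins whose Golgi position also holds without any lipid probe.

**Resolve doubtful structures.** Electron or super-resolution microscopy separates an induced cluster into vesicles roughly 150 nm wide, compared with about 250 nm for normal granules.

The probe probably stalls granule maturation by withholding PtdIns4P from native proteins, but this is an inference. It is also unproven that the cluster enlarges a normal intermediate, so proteins found there cannot be assigned to such a compartment on that evidence.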